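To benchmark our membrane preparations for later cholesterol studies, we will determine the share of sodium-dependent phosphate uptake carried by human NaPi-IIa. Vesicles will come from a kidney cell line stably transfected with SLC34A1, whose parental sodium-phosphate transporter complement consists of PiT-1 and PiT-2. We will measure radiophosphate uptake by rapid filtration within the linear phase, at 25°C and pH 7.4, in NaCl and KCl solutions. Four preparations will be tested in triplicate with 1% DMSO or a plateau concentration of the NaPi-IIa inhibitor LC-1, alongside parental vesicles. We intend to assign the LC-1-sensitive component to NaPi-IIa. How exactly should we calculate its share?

The natural reading is that subtracting KCl uptake isolates sodium-dependent transport, and LC-1 then removes the NaPi-IIa part. For that to overstate the share, LC-1 would have to inhibit something else. NaPi-IIc would be my first suspect as a close relative, but these cells have only PiT-1 and PiT-2 in the background, which belong to a different family. I can't vouch for LC-1's selectivity myself, yet parental vesicles given the same treatments test it directly. They should also reveal whether the compound makes membranes leaky and collapses the sodium gradient.

Could the share be understated instead? A plateau need not mean complete inhibition, so some NaPi-IIa activity might survive. That would probably show as residual sodium-dependent uptake well above the parental level, a comparison the design already provides. PiT abundance can differ between lines, so I would use that comparison as a check without subtracting parental rates. Linear-phase sampling limits gradient rundown, and matched DMSO accounts for the solvent. Cholesterol manipulation could alter inhibitor behavior later, but it doesn't affect this baseline.

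I am therefore fairly confident that the intended assignment is sound. For each preparation, I would average the triplicates and express uptake per milligram of protein per unit time. Let A be NaCl uptake minus KCl uptake with vehicle, and B be NaCl uptake minus KCl uptake with LC-1, also in 1% DMSO. The NaPi-IIa rate is then A minus B, and the same difference should be near zero in parental vesicles.

Go ahead as planned and calculate the percentage share as 100 × (A − B)/A, separately for each preparation. Report the mean and standard deviation of those four values as the NaPi-IIa share of sodium-dependent uptake at 25°C, pH 7.4 and your chosen phosphate concentration.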